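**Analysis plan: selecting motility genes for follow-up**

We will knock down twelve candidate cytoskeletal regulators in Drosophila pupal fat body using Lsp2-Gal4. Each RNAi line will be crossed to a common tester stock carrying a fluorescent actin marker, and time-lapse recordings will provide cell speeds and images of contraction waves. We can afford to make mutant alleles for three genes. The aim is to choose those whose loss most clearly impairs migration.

**Tester stock.** We will use LifeAct-GFP, because every gene's ranking depends on this baseline and LifeAct-GFP does not significantly affect speed in this system. Utrophin-GFP slows the cells and visibly stabilizes their actin. GMA-GFP changes speed without such abnormalities, so choosing by image quality or past use would be unsafe. Knockdown effects may be only 15%, and an already perturbed cytoskeleton could mask or exaggerate them.

**Validation before screening.** Support for LifeAct-GFP is limited to particular transgenes at one stage, so we will test our insertion.

1. Lsp2-Gal4 will drive nuclear mCherry either alone or together with LifeAct-GFP.
2. Starting 16 hours after puparium formation, we will record about 20 pupae per genotype for three hours by low-magnification widefield microscopy.
3. All recordings will cover the thorax at 90-second intervals, where roughly 3 µm/min is expected. Abdominal cells and longer intervals give lower values and will not be mixed in.
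4. Nuclei will be tracked automatically in Z projections. Errors will be corrected and tracks under 90 minutes excluded.
5. Speed will be path length over duration, averaged per pupa. Fractional bias will be the reporter mean divided by the control mean, minus one, with a 95% confidence interval from resampling pupae.
6. Cells moving mainly horizontally will be imaged by confocal every 30 seconds for 20 minutes. They should show about two waves, peaking at the rear, and a shifting meshwork over part of the cortex.

**Acceptance.** We require normal dynamics and a bias interval that excludes changes as large as 15%. Nonsignificance alone is insufficient. An inconclusive interval will prompt more filming, and a clear failure will prompt testing of another insertion.

**Gene selection.** Each knockdown will be measured identically against a control RNAi in the accepted stock. We will rank genes by fractional slowing and confirm the leading three in fresh crosses before making alleles.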